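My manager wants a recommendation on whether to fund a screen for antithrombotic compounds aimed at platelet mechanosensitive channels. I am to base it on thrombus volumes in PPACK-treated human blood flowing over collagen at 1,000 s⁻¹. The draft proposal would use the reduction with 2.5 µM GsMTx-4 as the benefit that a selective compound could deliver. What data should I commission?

The forecast assumes that all the peptide's benefit comes from our intended target. But GsMTx-4 removes about 40% of the P2X1 calcium response in washed platelets, and blocking P2X1 costs a thrombus roughly a third of its volume. If the peptide also inhibits P2X1 in blood, a selective compound could deliver less than we promise.

I will ask for each donation to be tested with vehicle, 2.5 µM GsMTx-4, 1 µM of the P2X1 antagonist NF449, and both drugs. That layout already works in this system. I want the fall from vehicle to GsMTx-4, divided by vehicle, for the total effect. I also want the fall from NF449 to the combination, divided by NF449, for action beyond P2X1.

I cannot sell the second number as a corrected forecast. It would miss any benefit from mechanosensitive channels promoting ATP release onto P2X1, a route that remains speculative. I will show both figures, and recommend pursuing the target if substantial inhibition persists with NF449 present, as I expect it to.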